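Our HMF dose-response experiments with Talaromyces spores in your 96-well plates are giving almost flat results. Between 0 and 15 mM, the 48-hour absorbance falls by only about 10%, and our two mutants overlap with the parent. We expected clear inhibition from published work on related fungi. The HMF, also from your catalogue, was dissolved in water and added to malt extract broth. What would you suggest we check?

My best bet is that 48 hours is too late to see the effect. HMF often mainly lengthens the lag, and many fungi convert it to less toxic products and then catch up. Your earlier readings, if you have any, may already show this.

I would check these possibilities in order:

- The cultures may have recovered. Read every one to two hours for 72 hours, or at least three times daily, and compare time to a fixed absorbance. Start with about 10,000 spores/ml, since heavy inocula clear HMF faster.
- The dose may be too low. Your 15 mM is only about 1.9 g/l, tolerance varies widely between species, and rich broth can soften the effect. Try 0, 5, 15, 30, 45 and 60 mM, keeping broth strength and pH constant.
- Absorbance may be hiding real differences. Surface mats, spores and Talaromyces pigments all distort it. Inspect the wells, read at 750 nm if they are coloured, and subtract spore-free blanks for each dose.
- The wells may contain less HMF than intended. Make a fresh stock (63 mg/ml is 500 mM), filter sterilise it and add it to cooled broth. Diluted to 50 µM in water, it should read about 0.8 at 284 nm in a 1 cm quartz cuvette. If it reads well below that, send us the lot number.

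One plate with the parent, the wider dose range and old versus fresh stock should separate these. Score germination in 100 spores per dose under the microscope once about half the untreated spores have germ tubes. Delayed germination with similar final absorbance points to timing, while no delay even with fresh stock points to tolerance. Fill the outer wells with water to limit evaporation.

Then compare the mutants at a milder dose and one that roughly halves the parent's early growth, using three independent spore preparations. If the readings stay unreliable, or are clean but the mutants still match the parent, measure colony expansion on minimal agar with and without HMF. A mutant can look normal in wells yet be sensitive on agar, possibly because early absorbance says little about sustained hyphal extension. This may not hold for Talaromyces and HMF, but a few plates will tell you. Follow them for several days, scoring the delay and the later extension rate separately against each strain's untreated control. Should the strains still overlap under clear inhibition in both formats, the mutations probably have little effect on HMF tolerance.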